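Sensor builders naturally expect that testing every aptamer, a short DNA strand that binds a target, at one temperature will reveal the best. But a good strand can bind without signalling at that temperature, probably because its unbound shape leaves little to refold.

In mapping accessible DNA, the 37 °C tagging reaction that suits unfixed nuclei shortchanges fixed ones, which give better promoter signal at 55 °C. Both comparisons partly measure how well the chosen condition fits each candidate.

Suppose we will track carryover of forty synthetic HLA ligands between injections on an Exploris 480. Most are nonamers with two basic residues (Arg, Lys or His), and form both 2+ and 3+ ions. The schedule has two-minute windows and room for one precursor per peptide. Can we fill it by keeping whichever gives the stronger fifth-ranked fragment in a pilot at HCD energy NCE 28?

The pilot picks winners under a single condition, which penalizes any entrant that works best elsewhere.

| Part | Aptamers | Nuclei | Peptides |
|---|---|---|---|
| Candidates | Strands | Fixed, unfixed | Charge states |
| Shared condition | Temperature | Temperature | NCE 28 |
| Underrated | Silent binder | Fixed | Probably 3+ |

We could therefore schedule the less sensitive ion and overlook carryover.

The direction comes from peptide behaviour, not from the analogy. An ion with more charges than basic residues can peak near NCE 16 while its 2+ form peaks near 26, probably because an unheld proton promotes cleavage. This holds even when scoring the fifth fragment, as several can be plentiful at low energy.

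Two trial settings serve for nuclei, but could miss this peak. Infuse the standards and sweep each charge state from 4 to 42 in steps of 2. Maximize the fifth strongest fragment of three or more residues, compare charge states at their own optima, and confirm the choice by LC-MS before scheduling.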